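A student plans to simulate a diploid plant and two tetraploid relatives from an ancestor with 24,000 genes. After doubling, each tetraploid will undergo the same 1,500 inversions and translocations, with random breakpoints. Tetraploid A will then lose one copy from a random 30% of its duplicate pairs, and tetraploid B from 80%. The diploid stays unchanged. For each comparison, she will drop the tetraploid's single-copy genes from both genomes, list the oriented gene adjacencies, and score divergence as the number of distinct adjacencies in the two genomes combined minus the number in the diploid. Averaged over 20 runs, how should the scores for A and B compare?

B should score lower than A, by roughly 15 to 20%, even though both underwent the same rearrangements.

The score counts adjacencies found in the tetraploid but absent from the diploid. Removing single-copy genes from both genomes prevents gene loss itself from creating new adjacencies, so we might expect equal scores of about 3,000, two per rearrangement. However, the filter also removes the markers that distinguish nearby breakpoints. Several breaks between consecutive retained genes can register as at most one new adjacency.

Whether that matters depends on how crowded the breaks become. A keeps 16,800 pairs, giving about 33,600 intervals for 3,000 breakpoints, so few breaks share an interval. B keeps only 4,800 pairs, giving about 9,600 intervals, and sharing becomes common, especially in the longer gaps. Allowing for this gives rough scores of 2,800 for A and 2,300 for B.

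Averaging 20 runs reduces noise but leaves this bias intact. To compare amounts of rearrangement, she should calibrate each score against simulations with the matching level of gene loss.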